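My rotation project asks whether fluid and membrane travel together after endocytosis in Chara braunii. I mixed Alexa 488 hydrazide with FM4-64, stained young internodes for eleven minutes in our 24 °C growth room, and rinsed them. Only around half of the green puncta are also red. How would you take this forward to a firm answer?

Change the loading first. The wall probably slows one dye more than the other, so early vesicles can look sorted when they aren't. Hold prechilled internodes on ice for 45 minutes in 2 mM Alexa together with 10 µM FM4-64, letting both soak through while endocytosis is paused. Rinse ice-cold, warm for 40 minutes, and score the share of green puncta that are red. Support for this mechanism is limited, so include equally chased warm-stained cells. Nearly complete overlap after cold loading points to a staining or detection effect. Otherwise, load longer and check sensitivity before claiming sorting.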